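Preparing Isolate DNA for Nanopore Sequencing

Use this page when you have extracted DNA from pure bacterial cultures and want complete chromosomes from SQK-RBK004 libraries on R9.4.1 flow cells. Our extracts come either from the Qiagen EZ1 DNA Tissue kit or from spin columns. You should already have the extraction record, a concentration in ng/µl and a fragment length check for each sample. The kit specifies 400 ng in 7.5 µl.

1. Look up the elution liquid, because it enters the transposase reaction along with the DNA.
2. Allow at most 2 µl for EZ1 buffer or 7.5 µl for water. Larger EZ1 volumes reportedly inhibit the preparation, possibly owing to sodium azide, so calculating by mass alone can weaken a library.
3. Divide 400 by the concentration, and pipette that volume or your allowance, whichever is less. Bring it to 7.5 µl with nuclease-free water to keep the reaction volume correct.
4. Multiply the extract volume by its concentration, and proceed at roughly 125 ng or above. This much can close a chromosome, so routine cleanup adds work without an expected gain.
5. If you are far short, purify with 1× AMPure beads, flicking to limit shearing. Elute in about 20 µl of water, remeasure and recalculate, since the larger allowance now applies.
6. Aim for at least 50× per barcode, because closure becomes unreliable below about 30×.

Treat the EZ1 allowance as provisional and specific to this chemistry. To verify it, barcode a range of volumes and a bead-purified aliquot separately.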